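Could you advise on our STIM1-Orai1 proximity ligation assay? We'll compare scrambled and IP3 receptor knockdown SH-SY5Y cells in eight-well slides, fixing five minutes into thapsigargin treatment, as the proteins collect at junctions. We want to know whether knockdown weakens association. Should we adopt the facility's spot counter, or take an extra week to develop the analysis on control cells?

What catches my attention is that your proteins converge on tiny sites, yet each detected object would count equally. An unresolved bundle passes for a single large item, so numbers come out low. At overexcitable fly synapses, supposed single-vesicle signals are oversized, probably because several vesicles discharge at once, and using them as the unit undercounts release.

Your spots might likewise bundle several ligation products, though nobody has established that. Even the scrambled cells could then appear unresponsive, leaving no response for the knockdown to weaken.

Take the week. Store depletion can give bigger spots with no more of them, so an unmoved count doesn't rule out increased association. Other groups do see counts increase, and you need to learn which applies to you. Run stimulated, unstimulated and single-antibody wells with matched amplification. Using one threshold, export count, integrated intensity and mean area, which is positive area divided by spot number. Pick the measure that best separates stimulated from unstimulated scrambled cells across repeats before opening the knockdown images.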